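Tiny membrane bubbles leak when amyloid protein clusters strike them. If an inhibitor of cluster formation on fibrils stops the leaks, fibrils seem to be the source. But that inhibitor also neutralises finished clusters, including ones that arose from free protein, so it points to the wrong birthplace.

Similarly, ferrostatin-1 is used to ask whether an oxidative form of cell death releases prostaglandins. It can also reduce their release from healthy cells, possibly by hindering normal synthesis. Each tool does two things and gets read as doing one.

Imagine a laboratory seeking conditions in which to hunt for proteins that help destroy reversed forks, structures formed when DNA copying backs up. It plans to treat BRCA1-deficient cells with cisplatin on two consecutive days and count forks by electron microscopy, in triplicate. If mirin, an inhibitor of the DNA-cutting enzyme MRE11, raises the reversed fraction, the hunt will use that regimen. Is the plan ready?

Once again, a single drug response is to certify a mechanism, so any second action will be counted with the first. The overlooked process this time is repriming: previously dosed cells tend to skip damage, leaving gaps, instead of backing up. Mirin makes those gaps less detectable and may nudge forks into reversing. The laboratory could end up hunting for agents of destruction where little is destroyed.

The plan needs more, because mirin can raise the count whether reversed forks were lost or hardly made. The team should measure degradation separately, by whether labelled stretches of new DNA shorten. It should also compare one dose with two, without mirin, in cells whose working BRCA1 protects reversed forks. If two doses give intact stretches, more gaps and less reversal even in protected cells, it should choose a regimen that does shorten the DNA, such as the single dose.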